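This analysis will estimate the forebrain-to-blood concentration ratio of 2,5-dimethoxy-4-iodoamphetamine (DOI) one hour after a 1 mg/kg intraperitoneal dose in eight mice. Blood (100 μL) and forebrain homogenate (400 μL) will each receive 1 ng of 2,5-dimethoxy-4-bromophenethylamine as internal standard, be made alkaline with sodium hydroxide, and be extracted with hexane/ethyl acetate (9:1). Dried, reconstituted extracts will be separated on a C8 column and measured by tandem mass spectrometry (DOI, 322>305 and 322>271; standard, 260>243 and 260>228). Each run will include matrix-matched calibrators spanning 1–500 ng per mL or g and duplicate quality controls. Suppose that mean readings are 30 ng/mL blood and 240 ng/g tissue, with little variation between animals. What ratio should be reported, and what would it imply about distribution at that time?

Let's first see how much material we have. The blood aliquot contains 3 ng of DOI. The brain aliquot contains roughly 20 to 30 ng if we assume a typical three- to fivefold homogenate dilution, and about 96 ng at most. Against 1 ng of internal standard, these are workable amounts that will not exhaust the extraction solvent. Both concentrations lie inside the calibration range, and sodium hydroxide puts both amines into their extractable neutral form.

Could something endogenous masquerade as drug or standard? It would have to survive alkaline extraction into a mostly hexane solvent, co-elute on C8, and match the precursor and both fragments in the right proportions. Ammonia loss alone is not very distinctive, but that whole combination is. To halve or double our ratio, an interferent would need to supply about half of one measured signal, such as 120 ng/g of apparent brain DOI. That is implausible, and background of that size would be conspicuous in the low matrix-matched calibrators. Those calibrators also account for consistent differences in recovery and ion suppression between blood and brain.

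We can size up trapped blood too. At roughly 3% of tissue volume, it contributes about 1 ng/g against 240, which is negligible. As a mass check, a 25 g mouse receives 25 µg, and a forebrain of roughly 0.3 g holds about 70 ng, or a plausible 0.3% of the dose.

We should report 240 divided by 30, giving a forebrain-to-blood ratio of 8 mL/g, or about 8:1 taking tissue density as 1 g/mL. DOI has entered the forebrain and is concentrated there relative to whole blood at one hour, as expected for a lipophilic amine. This is a ratio of total concentrations at one time, so it does not establish equilibrium, active uptake or an eightfold excess of free drug.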